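Modeling reactions under a weakly bound film

In DFT calculations of reactions under a weakly bound porous film on a metal, pinning the film laterally can raise a barrier by roughly 0.7 eV while speeding up another step. Using just one film treatment hides a choice that can change rate constants by orders of magnitude.

This holds for water formation under crystalline bilayer silica on Ru(0001), computed with PBE-D2 in a (2 × 2) cell. Pinning distorts the OH + H transition state and raises its barrier, speeds water escape greatly and hydrogen entry modestly, and barely affects OH formation. The barrier may rise because the transition state no longer sits beneath a ring center, or because pinned rings cannot flex.

Whenever a geometry must be assumed, follow more than one choice through to the observable. With another film or a larger cell, the same shifts shouldn't be assumed. By default, compare both treatments for the likely rate-controlling steps, the bulkiest transition state and passage through the film.

A workable recipe is to run nudged elastic band calculations once with the film fully relaxed, and once with every film atom's x and y fixed as optimized on the unreacted surface, leaving z free. Repeating the whole pathway roughly doubles the covered-surface work, and the two results do not necessarily bracket the true barriers.

Include reactant entry and product escape through each film layer. Take the path's highest point as the transition state for reactant adsorption and desorption, and combine the product's escape barriers into an effective rate constant. Solve the kinetic model for each treatment, and estimate product coverage to check for trapping.

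Vary the rate constants and compare with measured kinetics, scaling forward and reverse constants together. In the silica model at low hydrogen pressure, hydrogen entry affects the reaction front speed, while water formation and escape do not, provided they outpace OH formation. Both treatments need hydrogen adsorption and desorption scaled up by 1000 to approach experiment. That factor is a fit and shouldn't be transferred to other systems.

If the treatments give different predictions, add a run fixing only the film's lateral center of mass. A shift that survives points to film position, so sample more positions. One that vanishes points to stiffness imposed by the constraint.

One treatment is enough when the step of interest is known to be insensitive to pinning. Ordinary relaxation is right for bare metal and equilibrium reference structures. Otherwise, let the observable decide. If it barely moves, keep one treatment and report the barrier spread. If it moves enough to affect your conclusion, compute the whole pathway both ways and report both.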